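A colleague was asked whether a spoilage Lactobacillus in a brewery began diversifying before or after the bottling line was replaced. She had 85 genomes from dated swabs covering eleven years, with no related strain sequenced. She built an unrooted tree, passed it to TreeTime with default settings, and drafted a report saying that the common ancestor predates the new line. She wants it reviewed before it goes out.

The conclusion needs a refit. TreeTime chose the root by root-to-tip regression, which ignores shared ancestry and can pick the wrong branch even under a correct clock. Expect roughly 20-40% of such fits to fail diagnostics, against a few percent with the true root. Those figures rest on limited simulations and do not measure date error. Estimate root and dates together using treedater, LSD or BactDating, for example `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` with branch lengths in substitutions. Compare the two roots, then set the new ancestor's date interval against the replacement date.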